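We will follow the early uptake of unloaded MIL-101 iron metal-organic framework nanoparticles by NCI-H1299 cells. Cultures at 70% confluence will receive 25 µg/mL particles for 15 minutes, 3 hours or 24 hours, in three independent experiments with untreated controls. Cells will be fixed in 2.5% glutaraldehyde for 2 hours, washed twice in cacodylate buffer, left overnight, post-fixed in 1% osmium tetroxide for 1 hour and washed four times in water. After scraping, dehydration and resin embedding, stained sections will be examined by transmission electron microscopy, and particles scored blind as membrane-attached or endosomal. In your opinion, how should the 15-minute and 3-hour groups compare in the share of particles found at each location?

I first want to compare delivery with uptake. Assuming particles roughly 200 nm across, 25 µg/mL is several billion per millilitre. Diffusion could bring roughly a hundred to each cell in 15 minutes and several hundred by 3 hours, without exhausting the supply. Internalisation takes minutes to tens of minutes, so most early arrivals should still be outside at 15 minutes, whereas 3 hours allows many rounds of uptake.

Could washing strip the surface population? All six listed washes follow glutaraldehyde, which crosslinks membrane proteins and the particles' adsorbed protein coat. Losses should mainly affect loosely settled particles. If the true early split were 80:20, I would need to lose three quarters of the attached particles just to reach 50:50. That seems unlikely, and similar losses at both times would preserve their order anyway.

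I also wonder about breakdown, since phosphate attacks iron MIL-101 and processing includes long aqueous steps. However, iron is poorly soluble near neutral pH and tends to remain as electron-dense material. Altered outlines are more likely than disappearance, so location should remain scorable, although it would not prove the framework intact.

I therefore expect the 15-minute group to have mostly membrane-attached particles, with a few in peripheral endosomes. At 3 hours the endosomal share should be clearly higher, probably a majority, with some surface particles remaining because exposure continues. Thin sections will catch few particles at 15 minutes, so that share will be the less precise one.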